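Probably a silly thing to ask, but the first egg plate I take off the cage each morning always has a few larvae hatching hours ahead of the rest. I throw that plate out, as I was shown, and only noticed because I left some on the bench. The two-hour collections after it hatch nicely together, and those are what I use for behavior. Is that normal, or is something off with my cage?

That's normal, and your cage sounds fine. Females can hold fertilized eggs inside them when the laying surface is stale or crowded, as it often is by morning. Those embryos keep developing, so when a fresh plate prompts the females to lay them, they already have a head start and hatch hours early.

The first plate, usually called the pre-lay, is there to clear those retained eggs, which is why you were shown to discard it. About an hour on a fresh plate with a dab of yeast paste is usually enough. Your later two-hour collections hatching together shows that it's working, so carry on using them for behavior.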